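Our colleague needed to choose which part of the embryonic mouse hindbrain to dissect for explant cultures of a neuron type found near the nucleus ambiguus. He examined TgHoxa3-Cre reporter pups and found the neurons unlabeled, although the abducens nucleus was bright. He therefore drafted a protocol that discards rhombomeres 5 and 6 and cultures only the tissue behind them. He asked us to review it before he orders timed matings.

This dissection may discard the very progenitors he wants. TgHoxa3-Cre misses caudal r6, and the bright abducens nucleus confirms recombination only in r5. Before choosing the cut, he should cross MafB-Cre, which covers all of r6, and Egr2-Cre separately to his reporter. He should verify caudal coverage in embryos, measuring from the Egr2-Cre r5 stripe, and then score his neurons. Labeling by MafB-Cre alone, without late Cre expression, suggests caudal r6, which he must then keep. Discarding both segments is justified only if a driver with verified full coverage leaves the neurons unlabeled.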